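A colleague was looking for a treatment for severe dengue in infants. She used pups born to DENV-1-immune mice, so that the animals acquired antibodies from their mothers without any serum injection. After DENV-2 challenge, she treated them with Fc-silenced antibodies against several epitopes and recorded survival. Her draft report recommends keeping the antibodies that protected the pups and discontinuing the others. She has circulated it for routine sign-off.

The discontinuations are premature. These pups carry a mouse repertoire, and a treatment unable to outcompete it may still overcome human antibodies. Retest by passive transfer, using separately piloted sera from at least two people recovered from primary DENV-1 infection, and eliminate on those outcomes. Also measure how far each candidate reduces each serum's peak enhancement in K562 cells, which tracks protection across epitopes better than avidity or neutralization. Keep the pup data for ranking. Evidence is limited, and human serum may just be more forgiving, so check that any rescue holds across donors.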